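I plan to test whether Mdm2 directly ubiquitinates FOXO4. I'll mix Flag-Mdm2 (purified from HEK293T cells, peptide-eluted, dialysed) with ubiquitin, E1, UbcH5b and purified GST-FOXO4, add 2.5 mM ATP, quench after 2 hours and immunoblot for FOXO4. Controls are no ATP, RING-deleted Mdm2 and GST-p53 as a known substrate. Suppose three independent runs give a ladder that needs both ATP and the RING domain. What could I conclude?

Following the ubiquitin, it passes from E1 to UbcH5b and then onto a lysine held near the Mdm2 RING. Much will end up on Mdm2 itself, but your FOXO4 antibody won't see that. It will see ubiquitin on the GST half of the fusion, so could the tag explain the ladder? Mdm2 would have to recruit GST efficiently on its own, and GST is ordinarily a poor substrate. Some tag lysines might be modified once FOXO4 has docked, but that still reflects recognition of FOXO4. A GST-only reaction blotted for GST would be a cheap confirmation.

The ubiquitin could also travel through a ligase carried over from HEK293T cells. That contaminant would have to be abundant enough to make the ladder and disappear with the RING deletion. MdmX does bind through the RING, but has little activity alone, so Mdm2 remains much the likeliest catalyst.

You could reasonably conclude that Mdm2 directly ubiquitinates FOXO4 in vitro, in an ATP- and RING-dependent reaction. The ladder could represent either chains or several single ubiquitins, which lysine-free ubiquitin would help distinguish. Whether this happens in cells, or causes degradation, needs separate experiments.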